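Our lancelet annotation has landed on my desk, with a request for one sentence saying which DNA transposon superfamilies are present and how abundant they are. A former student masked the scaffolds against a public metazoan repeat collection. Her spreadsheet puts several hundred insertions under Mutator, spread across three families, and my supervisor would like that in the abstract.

Those hundreds of insertions amount to just three claims about identity, each made by whoever named a library entry. Strong matches show that the repeats exist, but cannot show that the names are right. Mutator reports in lancelets have lacked protein support, so the sentence must wait.

What would convince me is a Mutator-type catalytic domain. I need the three consensuses translated in all six frames and searched against trusted transposases, with hAT and P as alternatives and no self-matches allowed. Next comes profile alignment against curated DDE domains. Do both aspartates, the glutamate and the blocks around them fall into place? Borderline alignments get a maximum-likelihood tree. Anything unalignable remains unconfirmed unless its ends and target site duplications connect it to a verified family.

To be fair to the animal, I should run tBLASTn on the scaffolds with a transposase from each known clade, and make sure that withheld, divergent Mutator-like elements survive my test.

The abstract gets validated counts only. Should nothing hold up, I'll record "none confirmed", footnote her number, and leave the question of absence open.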